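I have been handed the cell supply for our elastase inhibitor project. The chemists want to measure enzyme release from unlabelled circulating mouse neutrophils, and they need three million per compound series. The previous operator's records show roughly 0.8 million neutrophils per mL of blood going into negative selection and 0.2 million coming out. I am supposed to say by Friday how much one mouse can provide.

A quick answer would treat 0.2 million per mL as the animal's limit, when three quarters of the cells are being lost. Mouse neutrophils often carry platelets, and the kit probably throws those aggregates away. I cannot spin off attached platelets, and AMD3100 would change which neutrophils I sample without fixing the loss.

I will first stain blood for CD41 on Ly6G-positive cells. If aggregates are common, I want the platelets gone before the bleed. With ethics approval, I will pilot anti-GPIbα at about 2 µg/g intravenously the day before, alongside isotype controls. I need a platelet fall above 90%, counted by CD41, and I must handle the mice gently.

Yield might double or triple, but the evidence is thin, so Friday's figure will be provisional. Dividing purified by starting neutrophils will tell me whether I am really losing fewer. Since activation would spoil a release assay, I will compare CD62L, CD11b and baseline elastase release, along with purity and viability. I will switch only if recovery improves and the cells stay quiet.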